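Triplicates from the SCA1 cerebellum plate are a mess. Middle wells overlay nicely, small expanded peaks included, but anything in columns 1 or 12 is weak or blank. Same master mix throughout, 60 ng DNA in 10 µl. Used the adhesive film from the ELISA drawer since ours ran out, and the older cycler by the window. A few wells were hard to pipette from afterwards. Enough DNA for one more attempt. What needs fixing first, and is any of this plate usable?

Fix the seal first. Failed edge wells that are hard to pipette suggest evaporation, and ELISA film isn't made for cycling.

1. Use PCR film or strip caps, pressing the edges down firmly.
2. Switch to a cycler with a reliable heated lid, since the older one may have contributed.
3. Cycle a dummy plate with 10 µl water per well, and check the edge volumes before risking DNA.
4. Repeat only the failed samples in inner wells, with water around them and one successful sample for comparison.

The middle wells are usable where replicates agree, volumes held and controls passed, but check columns 2 and 11 and rows A and H carefully. Exclude weak wells, because losing small expanded peaks understates instability. Samples with two good replicates probably don't need repeating.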